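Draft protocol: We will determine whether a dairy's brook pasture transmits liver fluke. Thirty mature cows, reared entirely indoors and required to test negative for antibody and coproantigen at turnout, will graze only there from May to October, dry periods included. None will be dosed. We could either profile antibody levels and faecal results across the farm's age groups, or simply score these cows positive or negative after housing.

Comments: Attributing an adult's antibodies to her current field is risky when she could have brought them with her. Untreated heifer infection apparently keeps many cows positive for years, probably through surviving flukes, and age profiles help to recognise that. But carryover requires an earlier infection, and these cows enter uninfected and seronegative. Any positive is a new one, so take the simpler option.

1. Bleed all thirty four weeks after housing, allowing late infections to register.
2. Score them at the kit's cutoff.
3. Attribute positives to the brook pasture, and read an all-negative result as low risk for that season.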